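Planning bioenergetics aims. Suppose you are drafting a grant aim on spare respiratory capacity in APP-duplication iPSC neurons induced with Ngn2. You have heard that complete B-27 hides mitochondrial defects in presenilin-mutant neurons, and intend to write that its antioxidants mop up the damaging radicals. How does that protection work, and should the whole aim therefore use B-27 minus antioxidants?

The observation is firmer than the mechanism. Presenilin-mutant Ngn2 neurons show no spare-capacity deficit at day 12 in B-27 Plus, but fall below non-isogenic controls in a reduced-antioxidant recipe, although other laboratories' experience is mixed. Antioxidant buffering of stress is the most plausible account. However, the recipe also drops NT-3 and triples dibutyryl-cAMP, and such changes might produce the difference themselves.

1. Present buffering as a hypothesis. Comparing media that differ in several ingredients cannot identify which one matters.

2. Make the first experiment a comparison of both media in your lines. APP duplication may or may not behave like a presenilin mutation, while using complete B-27 alone risks dismissing a good model.

3. Induce patient and control cells with 2 µg/mL doxycycline for five days. Co-induce miR-9/9* and miR-124 if you need an early answer. In the recipe, the presenilin deficit appears by day 12 with them and by day 20 without them.

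4. Remove doxycycline on day 5 and divide each line between usual medium and the recipe, so both arms share a differentiation. Supplement Neurobasal Plus with B-27 minus antioxidants (2%), CultureOne (1%), GlutaMAX (1%), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL). Change media every three days.

5. Measure respiration on days 12 and 20, so that a slower deficit is not missed. Express spare capacity as maximal divided by basal respiration, with non-mitochondrial consumption removed from both.

6. Count cells at both ages and budget for an independent repeat. A gap is only useful if it recurs and the controls tolerate the medium.

7. Write the decision into the aim. The remaining APP experiments will use the recipe if it reproducibly reveals or widens a deficit with healthy controls, and the usual medium otherwise.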